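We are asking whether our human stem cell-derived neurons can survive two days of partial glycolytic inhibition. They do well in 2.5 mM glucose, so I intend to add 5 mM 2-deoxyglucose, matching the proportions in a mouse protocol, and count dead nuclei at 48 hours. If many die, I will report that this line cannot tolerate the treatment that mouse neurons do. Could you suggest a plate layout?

That report could blame the cell line for death caused by scarce glucose. In mouse neurons, a 1:2 mixture becomes more toxic as both sugars fall, even at glucose levels tolerated alone, while 10/20 mM can spare survival. Evidence is sparse, and these doses are unvalidated in human cells.

Plate glucose/2-deoxyglucose at 10/20, 5/10 and 2.5/5 mM. At each glucose level, include glucose-only wells and wells with mannitol replacing the inhibitor. Compare dead fractions across independent differentiations. Choose a mixture without excess death, follow it past 48 hours, and verify that it lowers NADH/NAD+.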